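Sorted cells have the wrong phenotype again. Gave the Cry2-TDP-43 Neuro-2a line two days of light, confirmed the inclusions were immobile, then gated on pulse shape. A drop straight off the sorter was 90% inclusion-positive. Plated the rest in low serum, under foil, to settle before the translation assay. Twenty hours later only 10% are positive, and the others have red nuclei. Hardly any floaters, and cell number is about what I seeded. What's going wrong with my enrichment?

Your enrichment worked, and the inclusions most likely dissolved during twenty hours in the dark. Red nuclei suggest that TDP-43 has regained its normal distribution, while steady numbers and few floaters argue against death or overgrowth. Immobility over minutes of FRAP doesn't guarantee persistence overnight, because FRAP that brief misses material leaving over hours.

Not all Cry2-TDP-43 inclusions dissolve in darkness, so check yours. Split the next sort between foil and your usual light program, both in low serum, and score separate wells at 0, 2, 6, 12 and 20 hours. If only the lit cells keep their inclusions, keep illuminating during recovery. If both lose them, try your usual serum.

Alternatively, plate on poly-D-lysine and assay after two to three hours, with equally illuminated, sorted controls, since both stresses affect translation. Confirm in a sister well that inclusions remain at assay time. You could also skip sorting, give a short puromycin or OPP pulse, and compare neighboring cells with and without inclusions by imaging.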